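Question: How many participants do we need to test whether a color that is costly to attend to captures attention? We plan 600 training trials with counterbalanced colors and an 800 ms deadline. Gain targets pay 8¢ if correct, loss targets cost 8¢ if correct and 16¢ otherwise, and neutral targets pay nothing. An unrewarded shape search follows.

Best answer: Unequal color salience is the usual concern, but counterbalancing covers it. Before counting people, notice that your punished action has an even worse alternative. Learning probably follows the difference between outcomes, so the lesser penalty can act as a reward. Finding your loss color saves 8¢, exactly what finding the gain color earns. A larger sample could just measure reward learning more precisely under the wrong name.

Score errors and timeouts as zero for every color. Make correct loss responses cost 10¢ on 80% of trials and earn 10¢ otherwise, reversing those odds for gain. Say only that money can be won or lost, and people largely keep responding. Even out the remaining gap by always presenting the color with the fewest correct responses. To check for deliberate withholding, ask afterward what determined the payoffs, and test whether capture differs in those who mention color. With that design, about 45 people is marginal even for gain capture, so recruit comfortably more.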